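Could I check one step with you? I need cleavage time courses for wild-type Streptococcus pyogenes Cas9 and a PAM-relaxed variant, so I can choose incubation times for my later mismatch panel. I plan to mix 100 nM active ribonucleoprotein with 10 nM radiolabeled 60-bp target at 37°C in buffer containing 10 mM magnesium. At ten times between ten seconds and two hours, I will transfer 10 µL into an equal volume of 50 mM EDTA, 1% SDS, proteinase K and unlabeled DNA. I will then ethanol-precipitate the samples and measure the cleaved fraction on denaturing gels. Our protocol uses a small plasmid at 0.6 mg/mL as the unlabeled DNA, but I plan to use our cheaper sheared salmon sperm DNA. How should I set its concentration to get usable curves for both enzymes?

What is the unlabeled DNA doing here? If it were present during cleavage, I would worry about its composition, since a PAM-relaxed Cas9 can sample many more sites and could be slowed disproportionately. But it is only in the stop solution, so the timed reaction never encounters it.

Could cleavage continue after transfer, making the DNA an essential trap? Equal volumes give 50/2 = 25 mM EDTA against 10/2 = 5 mM magnesium, with 1/2 = 0.5% SDS. Chelation removes the metal both enzymes need, while SDS and proteinase K destroy the protein. I see no reason for altered PAM recognition to escape that, and competitor would hardly dislodge an established R-loop anyway.

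Could real cleavage be hidden because Cas9 holds on to its products, or because salmon fragments anneal to them? Proteolysis and the denaturing gel dispose of both possibilities. Could contaminating nucleases mimic cleavage instead? They would meet the same EDTA, detergent and protease, so I dismiss that too.

What job remains? The DNA is a precipitation carrier, which depends on mass rather than molarity or PAM count. Each sample receives 10 µL × 0.6 µg/µL = 6 µg, giving 6 µg/20 µL = 0.3 mg/mL before ethanol. That is ample carrier, and I would not expect changing its source to alter the relative recovery of substrate and product. Sheared DNA may enter the gel more readily, but it is unlabeled and spread over many sizes.

I would therefore use salmon sperm DNA at the same 0.6 mg/mL in the stop solution for both enzymes. I am highly confident that the curves will match those obtained with plasmid.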